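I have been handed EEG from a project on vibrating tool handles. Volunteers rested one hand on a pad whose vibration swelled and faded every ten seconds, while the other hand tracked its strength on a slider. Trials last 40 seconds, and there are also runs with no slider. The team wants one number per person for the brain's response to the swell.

My habit would be to sum 0.1 Hz and its harmonics. But the tracking repeats with the stimulus, and it can add peaks at 0.2 and 0.3 Hz while barely changing the fundamental. A sum could partly measure slider work. I will score 0.1 Hz alone, admitting a harmonic only if it persists in the slider-free runs and estimating it there.

Each swell might also trigger a brief evoked response, whose repetition would mimic an oscillation. After confirming a high-pass cutoff of 0.02 Hz or lower, I will clean every trial s0 identically. A 0.5-second moving mean gives s1. A 2-second median filter on s1, followed by a Gaussian of 1-second full width at half maximum, gives s2. I keep s0 − s1 + s2.

The score is trial-averaged log power at 0.1 Hz minus the mean at 0.075 and 0.125 Hz, from electrodes chosen beforehand. Unless group scores exceed zero and phase coherence beats a random-phase null, I will report no reliable response. The evidence for rating effects is thin and may not carry over to vibration, so I will compare run types at each frequency.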